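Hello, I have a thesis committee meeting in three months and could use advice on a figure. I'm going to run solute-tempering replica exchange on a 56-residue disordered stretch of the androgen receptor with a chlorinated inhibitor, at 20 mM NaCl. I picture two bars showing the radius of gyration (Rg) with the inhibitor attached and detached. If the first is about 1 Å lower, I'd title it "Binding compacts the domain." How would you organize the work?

Your figure needs a third bar, from a separate protein-only (apo) simulation. Detached frames of this fragment are about 1 Å more expanded than apo, so the baseline alone would supply your entire difference.

Launch apo alongside the inhibitor run, matching the protocol and length. At 300 K, count a frame as attached when any protein and inhibitor heavy atoms come within 6.0 Å, and put blocking errors on all three bars. Expect the detached bar to stand above apo. If that gap exceeds the errors, show both and try extensions or independent repeats before claiming compaction.

Then add a panel for helicity, since some inhibitors enrich compact helical states without shifting mean Rg. Sum (1 − x⁸)/(1 − x¹²) over six-residue windows to get Sα, taking x as Cα RMSD from an ideal helix divided by 1.0 Å. Draw bound and apo free energy surfaces over Rg and Sα. Compare populations starting at Sα > 6.0 and Rg < 1.3 nm, tuning the region to apo and varying the Sα cutoff.

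Bring the committee both panels, and write the title from the bound-versus-apo comparison.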